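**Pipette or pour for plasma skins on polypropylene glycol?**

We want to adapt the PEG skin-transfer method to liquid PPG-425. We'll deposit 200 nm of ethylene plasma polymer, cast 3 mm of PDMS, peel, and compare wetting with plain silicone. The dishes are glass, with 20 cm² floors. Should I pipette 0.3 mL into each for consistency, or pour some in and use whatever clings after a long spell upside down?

**Best answer**

Your two options put the film at very different heights above anything solid, and you intend to pour something onto it. Plasma skins buckle into ridges and valleys. The likely reason they withstand casting is that the valleys touch down and act as feet. Over a deeper pool there is nothing to stand on.

Pipetting gives you 150 μm. On PEG-400, where the valleys extend only 20–50 μm downward, that depth yields an incomplete skin and a peeled face like bare PDMS, whereas 20–30 μm works. Your liquid may have a different limit, but if it behaves similarly, you'd conclude that PPG makes a water-repellent coating when you had transferred hardly any.

Take the pouring route, and use a balance to make it consistent. Activate each dish with Ar/O2 plasma and weigh it. Add about 0.1 g/cm², then drain under vacuum with the opening tilted downward at about 35°, trying 60 minutes first. Reweigh, and divide the net mass by the floor area and PPG's own density to get the depth. Measure your skin's peak-to-valley height, then vary the draining time to make a series starting below half that value. Compare wetting only at depths where the skin closes and infrared spectra confirm that it reached the silicone.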